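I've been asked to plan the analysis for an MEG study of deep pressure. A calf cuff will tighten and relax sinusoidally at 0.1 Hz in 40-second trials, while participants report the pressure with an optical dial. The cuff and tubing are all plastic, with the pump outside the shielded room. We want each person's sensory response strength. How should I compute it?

Magnetic interference is the obvious worry, but the cuff has no metal and the pump stays outside.

I'm more concerned that a second activity keeps pace with the one we want. An inclusive measurement credits its target with whatever comes along, and the smaller the target, the worse the exaggeration. Calipers on a mouse's cheek tumor also pinch muscle, and can report a substantial volume with almost no tumor present.

Summing the stimulus frequency and its harmonics could likewise enclose the work of turning the dial, making a diligent rater look highly sensitive. In EEG at this pace, rating can raise the harmonics with little effect on the fundamental. For pressure and MEG that is only a suspicion, so I need to test it.

I'll request identical runs with and without the dial, high-passed no higher than 0.02 Hz. After removing brief repeating responses in the same way from both, I'll score log power at 0.1 Hz against the mean at 0.075 and 0.125 Hz. Then I'll compare the runs at each frequency, including the fundamental. Harmonics stay out unless they survive without the dial, in which case I'll estimate them from those runs.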